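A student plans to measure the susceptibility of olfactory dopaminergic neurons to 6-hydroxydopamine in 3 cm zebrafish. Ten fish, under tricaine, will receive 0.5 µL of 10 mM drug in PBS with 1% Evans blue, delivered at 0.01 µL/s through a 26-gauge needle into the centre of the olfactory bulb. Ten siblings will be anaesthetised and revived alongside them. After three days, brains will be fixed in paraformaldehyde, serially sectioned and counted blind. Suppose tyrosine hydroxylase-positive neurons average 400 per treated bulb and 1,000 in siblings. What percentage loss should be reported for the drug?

The arithmetic gives 60%, but the siblings control only for anaesthesia, so we need to ask how much damage the injection could do by itself. In a 3 cm zebrafish, the olfactory bulb is roughly half a millimetre across, with a volume of a few tens of nanolitres. A 26-gauge needle is about 0.46 mm wide, nearly the width of the target, and 0.5 µL is roughly ten or more bulb volumes. Delivering it over 50 seconds will not prevent tissue disruption and overflow. Any toxicity from Evans blue would add to this, but the mechanical injury alone could plausibly explain most or all of the deficit.

Tyrosine hydroxylase staining also depends on sensory input, so damaging the incoming olfactory axons could make surviving neurons disappear from the count.

No percentage loss can therefore be assigned to the drug. The student can report 60% fewer tyrosine hydroxylase-positive neurons after the whole procedure, and should expect vehicle injection to wreck much of the bulb too. I would switch to a fine glass capillary delivering a few nanolitres, or inject into the ventricle away from the bulb. Then compare against identically injected vehicle with dye, checking bulb structure and a cell-death marker.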